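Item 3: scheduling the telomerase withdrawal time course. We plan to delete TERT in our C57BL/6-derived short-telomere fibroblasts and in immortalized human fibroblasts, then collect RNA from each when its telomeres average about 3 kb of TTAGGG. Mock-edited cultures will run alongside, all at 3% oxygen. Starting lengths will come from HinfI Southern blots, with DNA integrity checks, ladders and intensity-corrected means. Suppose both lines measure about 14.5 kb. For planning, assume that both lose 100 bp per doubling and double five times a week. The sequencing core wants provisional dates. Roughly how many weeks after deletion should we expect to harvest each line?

At 500 bp a week, going from 14.5 kb to 3 kb takes 23 weeks, provided both lengths describe the same DNA. The target is pure TTAGGG, however, while HinfI releases a fragment running from the last restriction site to the chromosome end. That fragment includes subtelomeric sequence and variant repeats. Integrity checks exclude degradation, ladders calibrate migration, and intensity correction removes the extra signal from longer telomeres, but none subtracts this attached DNA. Each kilobase of it brings the harvest forward by two weeks.

In human cells, the extra segment is commonly around 2 to 4 kb. The starting tract would then be 10.5 to 12.5 kb and would reach the target in about 15 to 19 weeks. Mouse chromosome ends have different adjoining sequences, including repetitive DNA in which restriction sites may be sparse, so the human correction cannot simply be transferred. An offset that is easy to ignore beside ordinary, very long C57BL/6 telomeres could be a large part of this line's signal. If it were 3 kb, harvest would fall at week 17, whereas 8 kb would put it at week 7. Identical blots therefore do not imply identical dates.

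Low oxygen limits oxidative damage, and mock-edited cultures control for time in culture, but neither protects against harvesting late. The risk is that by week 23 the cells will have passed the intended length, and their RNA will mainly reflect arrest or crisis. Further HinfI blots alone would carry the same hidden offset.

Give the core about week 17 for the human line, and mark the mouse date as pending and possibly much earlier. Before deleting TERT, measure the repeat tracts in both starting DNA samples by telomere long-read sequencing. Then subtract 3 from each mean in kilobases and double the remainder to get the harvest week. If the tracts agree, book the lines together, and if they differ, book separate dates.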